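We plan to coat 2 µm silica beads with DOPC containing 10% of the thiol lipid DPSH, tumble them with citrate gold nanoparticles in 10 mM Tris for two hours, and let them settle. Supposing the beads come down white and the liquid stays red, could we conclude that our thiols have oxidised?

Your test needs two suspended objects to touch before any chemistry can happen. When both carry the same charge and there is little salt to screen it, they can stay apart however reactive they are.

Citrate makes your gold negative, and DPSH's phosphate probably does the same to the beads. White beads could therefore lead you to discard perfectly good lipid.

On liposomes, this repulsion is why thiols alone don't reliably capture citrate gold, and the membrane has to be made positive first. To see whether your beads behave likewise, measure their zeta potential in the Tris. If it is negative, coat a batch with DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, confirm the positive sign, and repeat. Those beads should take up gold. Include a DOTAP coating without DPSH before crediting the thiols, since DOTAP can hold gold by itself.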